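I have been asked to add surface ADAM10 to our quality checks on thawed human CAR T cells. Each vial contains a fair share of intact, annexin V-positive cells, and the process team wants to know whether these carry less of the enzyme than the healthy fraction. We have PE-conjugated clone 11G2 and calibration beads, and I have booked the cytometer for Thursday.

I cannot answer this with 11G2 alone. It can nearly stop staining apoptotic T cells while ADAM10-dependent shedding climbs, probably because exposed phosphatidylserine tucks its epitope against the membrane. Beads would merely put units on that error. The mechanism is inferred and real loss remains possible, so I need an independent measurement. I will sort equal numbers of intact annexin V-positive and annexin V-negative cells, biotinylate their surfaces on ice, quench, lyse and capture with streptavidin. Then I will compare mature ADAM10 on a denaturing blot, with no-biotin and cytosolic-protein controls.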